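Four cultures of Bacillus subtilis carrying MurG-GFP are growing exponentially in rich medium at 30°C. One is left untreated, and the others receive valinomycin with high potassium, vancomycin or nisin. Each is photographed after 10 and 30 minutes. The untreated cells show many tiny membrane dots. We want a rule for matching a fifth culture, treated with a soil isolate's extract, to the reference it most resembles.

Start with the places MurG can be: small fluid membrane domains, large patches, or the cytosol.

1. MurG apparently needs no potential to bind, so depolarization should leave it following its domains.
2. Depolarization clusters MreB, which is thought to gather some domains and spare others. Valinomycin therefore gives large plus small foci, with the small ones dwindling over time.
3. Vancomycin binds lipid II and probably draws it from the remaining membrane, giving large foci without small ones.
4. Nisin binds lipid II and also forms pores. The disruption probably releases MurG, giving large foci plus cytosolic signal.

Large foci occur in every outcome, so counting them cannot identify the treatment. The rule must use what remains. In phase-dense cells, score all three locations at both times, then match persisting small foci to valinomycin, vanished ones to vancomycin, and cytosolic fluorescence to nisin.

These explanations are inferred from one drug per class. Check any match with DiSC3(5) plus GFP-MinD for depolarization, and with the motion of unclustered, membrane-bound GFP-MreB for wall synthesis.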